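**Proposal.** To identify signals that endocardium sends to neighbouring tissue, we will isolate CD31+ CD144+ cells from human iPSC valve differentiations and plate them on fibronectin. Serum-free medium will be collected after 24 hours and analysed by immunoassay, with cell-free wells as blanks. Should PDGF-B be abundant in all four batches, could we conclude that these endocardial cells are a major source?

**Review.** The source of a pooled signal is being inferred from the markers used to collect the cells. Any other lineage displaying those markers contributes anonymously, and the intended one gets the credit. Brain researchers meet this when astrocyte-selecting beads bring along myelin-lineage cells from young mice, probably through a shared antigen, so that myelin transcripts appear to come from astrocytes.

Your passengers are vascular endothelial cells, which are CD31+ CD144+ and appear even in valve-directed cultures. They are also enriched for PDGFB transcripts. The assay would therefore probably overstate endocardial secretion, and agreement among batches would not reveal the error.

Please divide the cells before conditioning the medium. Gate live CD144+ singlets, then collect LEPR+ CLDN5− cells as endocardium, including valve, and CLDN5+ cells as a vascular comparator. NPR3 is the wrong positive marker because valve endothelium lacks it. Your CLDN5 antibody must stain unfixed vascular controls, as many bind the cytoplasmic tail and leave every live cell negative. Experience with this sort is limited, so verify the fractions with independent genes such as TMEM108 and PREX2. Then plate them at equal density and compare secretion per cell.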